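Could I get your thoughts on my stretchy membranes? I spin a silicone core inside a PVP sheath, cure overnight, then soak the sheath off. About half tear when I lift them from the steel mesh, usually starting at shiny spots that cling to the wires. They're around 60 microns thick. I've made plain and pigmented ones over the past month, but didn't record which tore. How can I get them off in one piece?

Those shiny spots are most likely silicone that escaped the sheath and cured onto the wires, gluing the mat down. I'd switch to nonstick foil or PTFE mesh over your grounded collector, and float the membrane off instead of lifting it. At 60 microns, it takes very little to start a tear.

To stop the leaks, lower the core flow by about a quarter, check that the inner needle is centered, and spin horizontally so drips miss the mat. The other candidate is wet jet landing and forming a PVP film, which calls for a few more centimeters of distance or a lower sheath flow. Soak a shiny offcut in water to tell them apart: PVP dissolves, while silicone stays glossy and rubbery. If it's tacky, the cure is incomplete, so bake longer and keep latex away.

Pigment could contribute by disturbing the jet or slowing the cure, but you can't tell yet. Any surviving torn pieces will show by their color whether both kinds failed. Otherwise, spin a few of each and photograph the spots before curing.

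For mats already on steel, work under ethanol, which wets and slightly swells silicone. Bend the mesh away from the membrane and free stuck spots from behind with a scalpel. Then slide baking paper underneath and lift it out fully supported. If they still tear, spin to about 100 microns and add a silicone border for handling.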